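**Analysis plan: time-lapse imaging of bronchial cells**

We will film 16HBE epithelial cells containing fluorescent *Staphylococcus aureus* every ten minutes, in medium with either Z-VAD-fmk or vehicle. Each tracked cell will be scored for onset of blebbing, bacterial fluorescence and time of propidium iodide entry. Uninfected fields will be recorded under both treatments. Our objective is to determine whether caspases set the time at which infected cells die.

Attributing a drug-induced delay to caspases would credit the host with an effect that may be bacterial. Staphopain A, secreted by *S. aureus*, promotes blebbing followed by lysis, and the purified protease is sensitive to Z-VAD-fmk. Adjusting for bacterial fluorescence will not help, because early replication proceeds without it.

Our primary analysis will therefore compare drug effects across parental, staphopain A-null and complemented infections. At each time, D will be the propidium-positive fraction minus that in matched uninfected fields. Protection will be 1 − D(drug) / D(vehicle). Recording will continue until vehicle-treated null infections show appreciable death, since a denominator near zero makes the estimate meaningless.

Protection retained in null infections will be taken as evidence of an additional target. Its absence will be recorded as compatible with both staphopain inhibition and caspases acting downstream.

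We will also film caspase-knockout cells, and time activation against dye entry using a caspase reporter in unedited cells. Late activation alone will not count as causal. Because the degree of intracellular staphopain inhibition is unknown, we will not convert protection into a percentage of caspase-dependent deaths.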